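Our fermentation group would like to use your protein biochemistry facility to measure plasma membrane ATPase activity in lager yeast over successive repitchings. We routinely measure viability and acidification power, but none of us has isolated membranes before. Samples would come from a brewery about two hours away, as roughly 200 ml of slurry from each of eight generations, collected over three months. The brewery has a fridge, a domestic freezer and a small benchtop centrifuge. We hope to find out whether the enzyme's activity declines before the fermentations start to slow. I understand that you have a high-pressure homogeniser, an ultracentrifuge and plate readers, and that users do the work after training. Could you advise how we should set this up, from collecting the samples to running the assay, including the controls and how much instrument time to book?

I'd freeze cells as they come and assay membranes the day you make them. Starvation and frozen membrane storage can together erase the activity, even with glycerol. Lager slurry may differ from lab yeast, so pilot fresh against frozen cells, and process each delivery fresh if freezing costs much.

Collect at the same time after each cropping and bring the slurry chilled and vented that day, avoiding the domestic freezer. Here, wash it, incubate portions with and without 2% glucose for 10 minutes at 30 °C, then snap-freeze triplicate pellets for −80 °C. Measure viability and acidification power alongside.

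Homogenise cold, clear at 3,000 g and pellet membranes at 100,000 g for an hour. Measure phosphate release per mg at pH 6.5 with 5 mM MgATP, azide, nitrate and molybdate. Vanadate also inhibits other ATPases, so take the rate with 40 µM oligomycin minus that with 400 µM vanadate. Include no-enzyme blanks, phosphate standards and fresh membranes from an unstarved reference culture.

Book two training and pilot days, then six homogeniser and ultracentrifuge days (eight preps plus the reference, generations randomised), each with two hours on the plate reader.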